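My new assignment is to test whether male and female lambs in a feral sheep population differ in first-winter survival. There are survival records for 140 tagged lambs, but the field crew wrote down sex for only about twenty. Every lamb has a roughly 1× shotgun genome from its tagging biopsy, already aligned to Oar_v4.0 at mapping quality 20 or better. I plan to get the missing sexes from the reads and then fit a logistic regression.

The regression depends on who receives a sex label. If I run a script with human defaults, a female needs her whole interval above 0.80. Against this reference, females tend to have only about 0.74 of autosomal coverage on the X, and males about 0.42. Most ewe lambs would become missing values, and the model would silently drop them, leaving almost nothing to compare with the males. Topping up the sequencing wouldn't help, since the offset is systematic.

So I need to calibrate first. For each lamb I'll scale counts by chromosome length, take X over each of the 26 autosomes, and record the mean (Rx) and SE (standard deviation/√26). I want to see two humps in the histogram, the higher about twice the lower, before running k-means with two centres. The higher hump is female.

My two thresholds belong in the valley. I'll try Rx − 1.96 × SE above 0.65 for females and Rx + 1.96 × SE below 0.50 for males, leaving others unlabelled. Those figures aren't well validated, which makes the field-sexed lambs a useful check. Once they agree and I've counted the exclusions, I can model survival.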